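An alteration aimed at one function can take a second with it, and the first gets all the credit. I met this twice in today's reading.

A bacterial gene can resist clean deletion even though the cell can do without it. Removing it possibly reduces expression of essential genes further along the same transcript. No mutants grow, and the wrong gene is declared vital.

Cancer cells with scarce, shortened DNMT1, which maintains DNA methylation, are used to find demethylating drugs. But the enzyme probably also recruits other repressors badly, and some drugs switch genes on with methylation untouched. Both readings overlook a second change.

Now for my rats.

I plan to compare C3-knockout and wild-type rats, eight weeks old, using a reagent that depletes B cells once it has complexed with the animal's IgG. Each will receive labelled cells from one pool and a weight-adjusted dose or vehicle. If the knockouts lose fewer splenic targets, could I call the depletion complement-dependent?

I too would be trusting one deletion to have one consequence. My equivalent of the downstream genes, or the unrecruited repressors, is the rats' antibody. Lifelong C3 loss might alter it, giving weaker complexes and exaggerating complement's contribution. Added IgG restores protein A's effect in C1q-deficient mice, but in rats I have only a suspicion.

To settle it, I'll give both genotypes one batch of polyclonal IgG before challenge, including the vehicle groups. Matching totals would miss subclass differences, so I'll measure those in a pre-bleed. The mouse regimen, 1 mg intraperitoneally 24 hours before transfer, will need a pilot for rats. If the gap vanishes, C3 isn't essential given suitable IgG. Only if it stays will I pursue a direct role.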